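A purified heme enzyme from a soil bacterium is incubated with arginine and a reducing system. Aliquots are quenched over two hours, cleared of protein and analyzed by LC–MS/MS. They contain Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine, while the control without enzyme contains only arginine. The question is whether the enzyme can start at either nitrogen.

Each monohydroxy signal has two possible sources: arginine gaining a hydroxyl, or dihydroxyarginine losing one. The loss needs no enzyme, and losing the first-installed hydroxyl leaves an isomer the enzyme may never have made. The control misses this because it never contains dihydroxyarginine.

Removing protein leaves only the nonenzymatic route. Therefore, analyze the quenched supernatants promptly, keep them at room temperature, and reanalyze after hours, a day and a week. Use an internal standard and isomer-specific fragments calibrated against standards. Whatever grows as dihydroxyarginine falls has a nonenzymatic source.

If the dihydroxy concentration D decays by first-order kinetics, fitting D(t) = D₀exp(−kt) gives k. An isomer's yield, f, is its gain divided by the D lost. It forms at the rate f·k·D, so breakdown contributes about f·k·∫D dt across incubation and handling. A clear excess in fresh samples suggests another source.

Evidence for this reversion is limited, and decay may differ before quenching. Confirm the order by supplying each monohydroxy isomer as substrate.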